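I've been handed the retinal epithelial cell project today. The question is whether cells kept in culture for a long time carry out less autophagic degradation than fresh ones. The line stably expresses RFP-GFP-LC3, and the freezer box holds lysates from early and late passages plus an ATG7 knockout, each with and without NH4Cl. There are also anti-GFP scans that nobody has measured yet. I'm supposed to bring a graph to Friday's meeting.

First I must find which fragment fades in the ATG7 knockout, looking all the way from 20 to 100 kDa. My habit would be to box free GFP at 27 kDa and dismiss anything larger as half digested. But with two fluorophores, the product that builds up may be RFP-GFP itself, around 54 kDa. That can happen in Dictyostelium under NH4Cl, with no free GFP visible. If it happens here, my habit would produce a row of zeros whatever passage number does.

That precedent is narrow, and I have mammalian cells and another construct, so my controls have to decide. I'll work out sizes from the plasmid map, linkers included, then probe for RFP and LC3. The linked pair should show RFP and lack LC3.

If it depends on ATG7, I'll subtract background on the GFP scans and plot pair / (pair + intact reporter). Any free GFP that also depends on ATG7 goes into both top and bottom. I'll compare passages within the same treatment and label the axis "fraction cleaved", since this isn't a rate.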